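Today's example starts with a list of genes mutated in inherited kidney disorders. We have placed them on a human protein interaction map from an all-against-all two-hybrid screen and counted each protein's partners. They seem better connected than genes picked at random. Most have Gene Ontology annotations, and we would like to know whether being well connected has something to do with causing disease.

Ask yourselves what these genes do. Many build cilia or transport ions, and each function has its own typical network position. Healthy genes doing those jobs might look just the same. Screening every pair reduces study bias but leaves that biology intact, and matching on degree, when testing clustering, does not equalize function either.

So we need non-disease sets with the same functional makeup. Take several dozen broad process terms, omitting electronic and interaction-derived annotations. From annotated non-disease network genes, draw a set as large as our annotated list. For each term, square the difference between the two gene counts, then add these up. Now swap one control for a random pool gene, keeping the swap only if that sum falls. Why swap? Because every gene brings several annotations, so filling one term's quota upsets the others.

Stop at zero or 100,000 proposals, check for a plateau, and build 1,000 sets independently. At each quartile, p is the fraction at least as extreme as our genes. Report the unmatched comparison too. If the gap disappears, function could explain it.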